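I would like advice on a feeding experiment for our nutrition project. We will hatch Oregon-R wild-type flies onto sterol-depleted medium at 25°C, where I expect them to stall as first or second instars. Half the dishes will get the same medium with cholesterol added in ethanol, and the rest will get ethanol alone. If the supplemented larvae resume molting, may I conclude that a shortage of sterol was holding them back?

Yes, run the two-way comparison and read rescue as evidence of a sterol shortage. Use several dishes per diet, with equal numbers of larvae, equal ethanol and the same batch of base medium. Stage the animals at the same age, and compare the fraction that advances on each diet against the variation between dishes. Carry on to pupariation if you also want to say how complete the recovery is.

A cholesterol response can mislead when RNAi in the prothoracic gland has broadly weakened ecdysone synthesis. Most of those larvae reach a small second instar on cholesterol even though that gain does not identify their defect, so their rescue has to be judged at the third instar against ecdysone.

Your animals are wild type. Their hormone pathway has not been knocked down, and sterol supply is the only thing you are changing. You therefore need no ecdysone group to interpret the result. If cholesterol reproducibly relieves the arrest, report that dietary sterol was limiting development.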